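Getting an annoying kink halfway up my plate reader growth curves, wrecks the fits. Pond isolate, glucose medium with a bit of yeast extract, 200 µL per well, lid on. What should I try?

That kink is most likely the cells exhausting the yeast extract and adjusting to glucose alone. You can check this and the alternatives on one plate:

1. Try zero, half and double the yeast extract. If the kink's OD shifts accordingly, drop it or substitute vitamins, and preculture in that medium.
2. Compare 100 µL with 200 µL, shaking fast. If the smaller volume is smoother, oxygen was limiting, so keep it.
3. Add 50 mM MOPS at pH 7, which should help if acid is responsible.

Also look for clumps and lid fog around the time of the kink. Prewarming the plate and lid reduces fogging.

If it persists, fit ln(blanked OD) over the straight stretch before the kink and report that window.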